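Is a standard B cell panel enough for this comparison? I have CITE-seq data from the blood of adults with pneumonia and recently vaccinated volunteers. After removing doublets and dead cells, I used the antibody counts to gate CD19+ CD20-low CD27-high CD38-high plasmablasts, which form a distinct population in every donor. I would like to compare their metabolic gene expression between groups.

Most people would aggregate the gated counts by donor and compare groups, and you should too.

Trouble arises with IgD+ CD27− naïve gates, where memory cells can make up around 30% in CITE-seq, varying with illness. Physical sorts seem purer, though nobody knows why. That situation calls for receptor mutation counts, because reusing the same markers cannot confirm identity, before considering CD20, CD21 and CD24 gates that sacrifice cells.

You selected plasmablasts, which gate very cleanly. Experience differs across labs, so glance at their RNA annotations, then proceed.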